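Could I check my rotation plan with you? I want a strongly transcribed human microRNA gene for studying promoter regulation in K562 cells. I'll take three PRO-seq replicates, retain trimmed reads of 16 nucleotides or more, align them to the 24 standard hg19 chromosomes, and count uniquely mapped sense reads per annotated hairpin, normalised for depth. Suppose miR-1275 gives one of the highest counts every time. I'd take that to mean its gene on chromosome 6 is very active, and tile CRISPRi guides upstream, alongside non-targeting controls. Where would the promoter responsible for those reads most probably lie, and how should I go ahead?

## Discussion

Before placing a promoter, I want to know what else in those nuclei could be making the reads. PRO-seq labels RNA from all engaged polymerases, including Pol I, which produces enormous amounts of ribosomal precursor. The standard hg19 chromosomes lack the proper ribosomal DNA arrays, and your reference also omits the mitochondrial genome and unplaced contigs. Uniquely mapped therefore means unique among the sequences you offered. A short fragment from a missing source can land on a chance match elsewhere.

Is miR-1275 vulnerable to that? Its annotated mature sequence is only 17 nucleotides long and is GC-rich, so it just clears your cutoff and could plausibly match an abundant foreign fragment. With a counting window as small as a hairpin, one such pile could dominate the ranking. Replication rules out random noise, but this error would repeat every time, and depth normalisation would preserve it. Extra copies in K562 could raise a real signal too, though they would lift the flanks along with the hairpin.

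That suggests a way to tell. A real primary transcript should give long reads with varied ends, extending well beyond the hairpin and back to a start site. Misassigned fragments should form a narrow stack of very short reads with little around it.

My expectation is that the responsible promoter is not on chromosome 6. The likeliest candidate is the Pol I promoter of the ribosomal repeats, on the short arms of chromosomes 13, 14, 15, 21 and 22. I think misassignment is more likely than not, but I'm less sure of the source, having not checked the sequence match. Labs' results are also mixed on whether the ribosomal repeats actually supply miR-1275.

Hold the guide order. Realign with a complete ribosomal repeat and the mitochondrial genome included, then rerank using reads of at least 25 nucleotides. If miR-1275 collapses, choose a microRNA with continuous coverage and target that transcript's start site.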